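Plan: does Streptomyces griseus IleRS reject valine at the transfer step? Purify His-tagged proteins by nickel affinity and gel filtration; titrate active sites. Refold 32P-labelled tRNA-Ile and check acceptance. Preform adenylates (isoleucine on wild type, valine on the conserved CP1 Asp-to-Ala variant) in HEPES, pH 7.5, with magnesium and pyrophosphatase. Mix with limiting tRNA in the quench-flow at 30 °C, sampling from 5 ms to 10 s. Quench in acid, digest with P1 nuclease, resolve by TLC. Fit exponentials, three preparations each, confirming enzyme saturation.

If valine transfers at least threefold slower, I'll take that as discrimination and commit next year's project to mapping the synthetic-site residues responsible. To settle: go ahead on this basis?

The comparison needs the amino acid to be the only thing changing the transfer rate, so I'm looking for anything else that might. The tag and labelled tRNA are common to both arms, and acceptance is checked. Pyrophosphatase drives adenylate formation and prevents reversal, while acid quenching and mildly acidic P1 digestion preserve the ester. Valyl-adenylate may hydrolyse before mixing, but with excess enzyme and confirmed saturation, modest losses should mainly affect amplitude.

The CP1 substitution is there to stop Val-tRNA being hydrolysed, but it is present only in the valine arm. The tRNA's 3′ end moves between the editing and synthetic sites, so altering the editing pocket could change where that end rests or how readily it reaches the adenylate. The fitted rate includes any such repositioning. Distance from the synthetic site makes the mutation plausibly harmless, but doesn't establish that for this enzyme. Active-site titration counts functional sites, and saturation excludes slow binding, so neither would reveal a variant that transfers both amino acids threefold slower. That would look exactly like discrimination.

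I also wonder what arrives with the enzyme and the valine. IleRS binds isoleucyl-adenylate tightly enough to carry some through purification, and it preferentially activates any isoleucine contaminating the valine. With limiting tRNA and a label that reports only aminoacylation, this could make valine look too fast. However, tRNA should sample the excess enzyme roughly in proportion to its loading, so minor contamination would give a minor fast phase. It wouldn't create the slowdown that triggers your commitment.

I'd go ahead with one addition: measure isoleucine transfer on the same CP1 variant, and apply the threefold criterion to valine versus isoleucine on that protein. I can't say whether the mutation slows transfer, but I'm confident the present comparison risks spending a year on the wrong site.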